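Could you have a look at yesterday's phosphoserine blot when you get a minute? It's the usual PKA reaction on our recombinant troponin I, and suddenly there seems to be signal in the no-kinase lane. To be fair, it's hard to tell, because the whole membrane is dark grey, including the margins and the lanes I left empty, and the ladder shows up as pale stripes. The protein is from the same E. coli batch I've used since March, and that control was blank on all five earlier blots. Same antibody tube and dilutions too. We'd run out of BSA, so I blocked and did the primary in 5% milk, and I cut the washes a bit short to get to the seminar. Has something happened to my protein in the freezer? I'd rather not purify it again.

Your protein is almost certainly fine, and the milk is the likely culprit. Casein is rich in phosphoserine, so the antibody binds all over the blocked membrane, and short washes make that worse. Nothing in your protein tube could darken the margins and empty lanes. The pale ladder fits too, because those bands occupy membrane that casein would otherwise have coated.

I wouldn't read anything into the no-kinase lane on this blot. Rerun the leftover samples, or repeat the reaction, on a fresh membrane, as stripping is unlikely to rescue this one. Borrow some BSA, block for an hour at 3 to 5% in TBST, and use it for both antibodies. A protein-free blocker also works. Wash three or four times for 5 to 10 minutes after each antibody, and throw away any primary you saved in milk. Include an old positive sample if you have one.

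I expect the control to be blank again. If the whole membrane is still grey, make fresh TBST and test the secondary alone. If you get a distinct no-kinase band on a clean background, suspect spillover or PKA carryover, and run untouched troponin I with an empty lane on either side. Freezer storage won't phosphorylate it, so there is no reason to purify it again.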